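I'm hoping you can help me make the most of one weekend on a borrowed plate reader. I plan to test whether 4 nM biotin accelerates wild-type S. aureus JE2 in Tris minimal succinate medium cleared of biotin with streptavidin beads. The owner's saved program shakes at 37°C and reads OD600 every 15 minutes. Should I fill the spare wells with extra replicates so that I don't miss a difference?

The saved program's 37°C is what catches my eye. At that temperature, JE2 in your medium shows no detectable acceleration with 4 nM biotin, so extra wells are a poor investment. At 30°C, its doubling time drops by approximately a third.

Published results vary by lab, so test your own setup. Divide a single washed, dilute inoculum into triplicates with and without biotin at each temperature, using a 37°C shaker and manual readings for the warm set. Give the borrowed reader to the 30°C plate, and let it run for up to 40 hours.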